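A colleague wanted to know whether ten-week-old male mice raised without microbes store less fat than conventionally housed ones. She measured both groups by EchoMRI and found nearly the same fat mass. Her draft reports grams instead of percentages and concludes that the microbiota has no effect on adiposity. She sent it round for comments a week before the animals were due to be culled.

Make dissected fat the primary outcome, with the interscapular brown, inguinal and visceral depots weighed by someone who sees neither the group labels nor the caeca. Germ-free caecal contents can be scored as fat, contributing anything from a little to roughly half of the reading, so matching values in grams may conceal leaner mice. Correcting body weight cannot repair this. Nor can scanning after caecum removal, which can push conventional readings upwards. The supporting evidence is narrow, so plot scans against total depot weight and see whether the germ-free points sit higher.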